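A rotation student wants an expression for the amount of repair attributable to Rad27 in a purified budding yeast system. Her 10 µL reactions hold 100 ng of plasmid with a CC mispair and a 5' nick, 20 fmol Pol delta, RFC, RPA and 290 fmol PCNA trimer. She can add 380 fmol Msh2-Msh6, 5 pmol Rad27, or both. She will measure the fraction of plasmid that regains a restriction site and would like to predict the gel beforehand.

A restored restriction site shows that the strand was resynthesized, whether or not the old strand was removed. Abundant Pol delta can restore it simply by displacing the nicked strand.

1. Call the yield from Pol delta, PCNA, RFC and RPA alone D. This product retains a flap, so one fragment migrates slowly and the other normally.

2. Add Msh2-Msh6. Its interaction with PCNA suppresses displacement, leaving a fraction s. The yield becomes B = sD. Mispair binding is unnecessary for this effect, whereas a PCNA-binding mutant largely loses it.

3. Estimate s from R = moles of Msh2-Msh6 / moles of PCNA trimer. Expect partial suppression at roughly 0.4 to 0.8 and almost complete suppression near 1.3. Here R = 380/290, about 1.3, so B should be close to zero.

4. Add Rad27 as well and call the yield Y. Product returns, now with both fragments at their expected sizes. The gain due to nuclease is N = Y − B, because these tubes differ only in Rad27.

5. Compare the obvious calculation, Y − D. It equals N − (1 − s)D, so with s near zero it undercounts by almost all of D. Since Y need not exceed D, good repair could score as zero or negative. Measuring B avoids this without lowering Pol delta.

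6. Test the explanation by adding PCNA above Msh2-Msh6, or reducing Msh2-Msh6, in the nuclease-free tube. B should rise.

7. Run Rad27 without Msh2-Msh6, and record total and mature product separately in all lanes. Rad27 alone can yield mixed or mature product, so correct sizes do not prove mismatch direction. For that, use mispair-binding-defective Msh2-Msh6 in the complete reaction, where it should fail to support repair.

The predicted gel thus shows flapped product, a nearly blank lane, and then mature product. The guide values for R apply to purified yeast proteins on a CC mispair, so she should titrate her own preparations.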